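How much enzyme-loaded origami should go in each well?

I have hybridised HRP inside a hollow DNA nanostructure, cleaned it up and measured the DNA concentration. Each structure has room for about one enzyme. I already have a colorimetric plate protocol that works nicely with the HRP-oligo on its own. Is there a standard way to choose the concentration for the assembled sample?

Most people would start with the same molarity as the free enzyme, then add substrate if the wells looked pale. But room for one enzyme does not guarantee one is present, and an enclosed enzyme may work at a different speed. More substrate is unlikely to help, as Michaelis constants usually change modestly at most.

You could miss in either direction. Per origami, open tubes at pH 5 can deliver a fifth of the free rate with oPD and less with TMB, even with four capture strands. How much of that reflects empty tubes is unknown. Highly loaded closed cages can deliver around ten times the turnover with ABTS at ph 7.5. Labs get mixed results, and the explanation is untested, so try yours first.

Run a series from 0.1 to 40 times your usual concentration in your own buffer and substrate, alongside free conjugate plus non-capturing origami. Using blank-corrected initial slopes from separate loadings, calculate r as rate per mole of origami over rate per mole of conjugate. Use your usual concentration divided by r, and verify the final colour. Also load and purify structures without capture strands, so that stray HRP cannot fool you.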